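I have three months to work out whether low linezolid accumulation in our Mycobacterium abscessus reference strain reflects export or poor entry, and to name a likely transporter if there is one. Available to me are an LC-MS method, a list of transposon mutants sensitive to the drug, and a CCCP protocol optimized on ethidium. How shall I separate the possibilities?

The ready-made protocol was tuned on a reporter, and my question concerns a different molecule. Success with a reporter tells me that a treatment does something, without guaranteeing that it exposes every process I care about. If I added CCCP and linezolid stayed level, I'd be inclined to blame the envelope or an ATP-driven exporter, and might cross the right gene off my list.

With this drug and species, an ethidium-raising dose can show nothing even when depletion of a transporter from a proton-driven family raises accumulation. Why is still an open question. So I'll build the work on genetics and keep every family in play.

I'll take transporters from the list, confirm that knockdown sensitizes cells, and deplete each for 18–24 hours. Controls will be a non-targeting guide and related transporters that weren't hits. Half of each culture gets an hour in paraformaldehyde, 4% for LC-MS or 2% for ethidium. To trust the fixation, I need CCCP to raise ethidium only in live cells, and a known wall defect to raise it in both.

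Next comes 20 µM linezolid for four hours, with two cold washes. If depletion raises accumulation in both halves, I'll suspect permeability, and if only in the live half, efflux. For any efflux candidate, I'll restore active and inactive protein at similar levels and measure the drug again, since growth can be partly rescued by inactive protein.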